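A fly geneticist would naturally assume that full-length nerve branches on a flight muscle are healthy. Yet in ageing mutants that fly poorly, branches often persist or lengthen while their synapses deteriorate. The usual stain marks membrane, with or without working contacts.

A biochemist may likewise trust an additive that stops light scattering from rising in thawed protein. But a dose that halts the growth of aggregates can leave nearly all the protein insoluble. Each reading certifies something easier than what is wanted.

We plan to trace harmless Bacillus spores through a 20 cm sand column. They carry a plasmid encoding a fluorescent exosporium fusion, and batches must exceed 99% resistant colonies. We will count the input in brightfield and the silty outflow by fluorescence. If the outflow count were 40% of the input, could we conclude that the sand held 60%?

Resistance here corresponds to the stained membrane or flat trace, and fluorescence to the synapse or soluble protein. Between carrying a gene and glowing lie expression, maturation and attachment. Any spore that fails along the way passes through uncounted, so trapping would be overstated.

Plasmid fusions can leave many spores dark despite retention above 99%, possibly through uneven copy number. Integrate a single copy at the amylase locus, which gives dimmer spores but typically labels over 90%. Confirm that they are visible in silt, score a few hundred against an untagged control, and count both input and outflow by fluorescence.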